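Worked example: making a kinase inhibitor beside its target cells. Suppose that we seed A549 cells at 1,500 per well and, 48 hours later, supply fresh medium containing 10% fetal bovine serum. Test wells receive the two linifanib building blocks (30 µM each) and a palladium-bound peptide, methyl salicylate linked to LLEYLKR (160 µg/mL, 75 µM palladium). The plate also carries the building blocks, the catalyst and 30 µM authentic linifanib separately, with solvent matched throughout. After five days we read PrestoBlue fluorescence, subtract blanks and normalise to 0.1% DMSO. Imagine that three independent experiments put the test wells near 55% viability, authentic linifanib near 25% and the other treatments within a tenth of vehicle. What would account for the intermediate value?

Let's start with the most drug we could make. Suzuki coupling joins the building blocks one to one, so complete conversion would give 30 µM linifanib. The authentic wells have that dose from the outset, whereas the test wells start with none and must accumulate it in serum, which binds palladium and slows catalysis.

Could five days with 75 µM palladium simply be poisoning the cells? We would need it to explain a 45-point loss, yet the catalyst alone costs at most ten points over the same period. Even if the catalyst and the building blocks each left only 90% viability, together they would leave about 81%, well above 55%.

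We could also imagine a toxic side product that forms only in the mixture. The separate controls do not exclude that, but it would have to be potent, while the intended product is demonstrably active here. Detecting linifanib by LC-MS would confirm the assignment.

Our likeliest explanation is therefore incomplete, gradual formation of linifanib, giving the cells a lower and later exposure than 30 µM authentic drug. We cannot turn 45 points out of 75 into a 60% yield, because the dose response is nonlinear and timing matters.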